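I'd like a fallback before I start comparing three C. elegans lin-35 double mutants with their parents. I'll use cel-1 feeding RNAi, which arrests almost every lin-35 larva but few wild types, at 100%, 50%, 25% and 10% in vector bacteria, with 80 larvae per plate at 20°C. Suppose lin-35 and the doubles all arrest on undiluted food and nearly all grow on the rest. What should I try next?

In that event, everything of interest would lie between two neighbouring doses. An all-or-none response that is only just triggered at full strength can vanish over a very short range. Widely spaced doses then sample its ceiling and its floor, where subjects of different sensitivity look alike.

Here arrest probably needs knockdown past a threshold, which this weak clone barely reaches even in lin-35. Your first halving could carry all four strains below it, and you might discard three real enhancers.

So look between 50% and 100% before changing clones. Just one part vector to two parts cel-1 culture can leave only about 5% of lin-35 larvae arrested, while roughly half of an enhanced double still arrest. That ratio has little replication behind it, and your induction conditions may move it. Using density-matched cultures, try 85%, 75% and 67% RNAi culture, flanked by 100% and 50%.

Keep the strongest mixture at which lin-35 shows about 5–20% arrest. Don't chase a midpoint, because you are only asking whether arrest goes up. If it collapses between adjacent mixtures, try the doubles on the weaker one, or test between them. Run each double beside both parents on the same batch of plates, and give every genotype a vector-only plate.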